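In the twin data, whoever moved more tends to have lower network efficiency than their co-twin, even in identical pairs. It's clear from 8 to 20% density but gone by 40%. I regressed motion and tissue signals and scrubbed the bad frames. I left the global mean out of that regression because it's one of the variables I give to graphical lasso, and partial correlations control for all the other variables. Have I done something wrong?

Yes, probably one thing: the global mean needs regressing out before you fit. Your reasoning holds for unpenalized partial correlations, but as an extra variable in graphical lasso it seems to give essentially no protection against motion. The reason isn't settled, though the penalty may suppress its connections, leaving shared motion and breathing signal in the edges between regions. The mean is also nearly a linear combination of your parcels, which can make the fit poorly conditioned.

I'd work through these in order:

1. Put the global mean in the same regression as your motion and tissue signals, remove it from the lasso inputs, and refit. Compare the within-pair slope of efficiency on motion at each density, bootstrapping over twin pairs. If it shrinks, leakage was probably contributing. Keep a version without global regression too, since it can distort group differences. In your old fits, check whether the global mean acquired any edges, and that it wasn't counted as a node in your graphs, where it could create artificial shortcuts.

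2. Equalize the data within pairs. The twin who moved more has fewer frames after scrubbing, and may get a different penalty if you cross-validate individually. Trim both to the same frame count and compare at matched densities, with one penalty for everyone as a check. Trimming only the stiller twin and comparing against their own full scan shows what frame loss alone does.

3. Look for remaining local artifact. Motion tends to favor short connections, which can displace the long shortcuts that global efficiency depends on, and global regression doesn't fix this. Plot each edge's within-pair association with motion against its length. If there's a slope, try censoring at 0.2 mm framewise displacement and adding aCompCor, keeping at least five minutes each.

The disappearance at 40% isn't reassuring. Without global regression, graphical lasso tends to be sensitive to motion at roughly 5 to 25% density, even after scrubbing, and much less so above that, which fits your pattern. Binary global efficiency is also almost fixed by density once nearly every node is within two steps of every other. Check that your fits even have that many nonzero edges, and that the sparse graphs aren't fragmenting more in the movers.

Identical twins control for genes and shared upbringing, but not for scan artifact. If the effect survives and you have repeat runs, compare each person's stiller and more restless runs. The same drop within a person points to artifact or arousal. Failing that, report it as motion-associated and covary within-pair motion and mean connectivity (each person's average pairwise correlation) in your other analyses.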